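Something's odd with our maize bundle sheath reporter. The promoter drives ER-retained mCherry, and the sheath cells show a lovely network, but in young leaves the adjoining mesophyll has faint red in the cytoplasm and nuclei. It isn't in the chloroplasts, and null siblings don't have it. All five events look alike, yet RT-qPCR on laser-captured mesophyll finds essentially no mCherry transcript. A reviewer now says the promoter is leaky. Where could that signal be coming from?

My best bet is that a little mCherry made in the sheath ends up in the cytosol and moves into the mesophyll through plasmodesmata. A leaky promoter should give the same ER network in mesophyll, outlining the nuclei rather than filling them. Free mCherry, at about 27 kDa, enters nuclei and can move between cells, especially in young tissue. Five matching events point to the construct itself.

There are three plausible sources, and none of the fixes is certain, so check any rebuilt construct for the halo:

- Translation may sometimes start after the signal peptide. If mCherry kept its own ATG, remove it, change the methionine near residue 10, and give the intended start a strong context.
- Some protein fails to enter the ER, or is clipped and escapes it. A better signal peptide, lower expression or a membrane anchor should help.
- Some transcripts lack the signal peptide through a downstream transcription start or cryptic splicing. 5′ RACE will show this, and you can then remove the responsible site.

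Start by checking the construct sequence and measuring mesophyll intensity against distance from the sheath, ideally where veins are widely spaced. A falling gradient of nuclear and cytoplasmic signal supports movement, though a gradient alone could also be graded transcription. Use thin optical sections and unsaturated sheath signal to exclude glare, then expose for the mesophyll to score its localisation. Then run an anti-mCherry blot of young and mature leaves beside free mCherry. A smaller band supports a truncated product, but its absence settles little because the sizes are so close. Avoid boiling, which itself splits mCherry.

For the reviewer, show the two localisation patterns, the null siblings and the qPCR, including its detection limit, a sheath positive control and cell type markers. Add in situ hybridisation on the same young stage, which also tests for brief early expression that your capture might have missed.

If that doesn't satisfy them, drive a cell-autonomous reporter such as histone H2B fused to tandem fluorescent proteins from the same promoter. ER-targeted CFP or YFP is another option. If the halo disappears at comparable sensitivity, it was probably a reporter artefact. Until then, I'd write that the transcript is sheath-specific within detection limits and that the faint signal is consistent with protein movement.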